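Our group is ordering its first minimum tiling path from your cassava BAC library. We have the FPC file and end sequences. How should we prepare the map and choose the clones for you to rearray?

Clean up the map first, because the path inherits its errors. In a copy of the FPC file, remove clones with extreme band counts or strong matches to neighbouring wells, run the DQer on contigs with over 10% Qs, and review end merges. Align the repeat-masked end sequences to the cassava reference and screen every contig, since false joins from the initial build can survive the DQer. Inspect those that switch chromosomes, starting with any still above about 20% Qs. That warning sign doesn't hold in every map, so let the alignments decide. Split where at least two clones support each chromosome, by hand if a stricter rebuild fails. Cassava is highly heterozygous, so two contigs covering one interval may be haplotypes, and you should decide whether you want both.

Then run FPC's MTP module, using both fingerprints and end sequence alignments. Start with the defaults, checking that the band size setting suits your fingerprinting method. Prefer non-Q clones with typical band counts and ends facing inward at a plausible distance. Aim for overlaps of about 10 to 20 kb where sequence confirms them, and allow 30 kb or more on fingerprints alone. For a single small region, picking by hand is just as good.

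Send us a spreadsheet with the library name, original 384-well plate and well, contig, order and a backup for each clone. Include your preferred plate format and number of copies, and leave a few asymmetric wells empty for orientation. Check that the FPC names match the library addresses before ordering, then end sequence about ten clones per plate on arrival.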